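A behavioural pharmacologist would expect mice to bury about half their marbles, leaving room for an anxiety drug to lower the score. I read that mothers with pups bury almost none, so that baseline badly overshoots.

I also read that software trained on eye and chick membrane vessels can split a thick skin vessel into many false branches, possibly because its width and texture are strange to it. Both make an unfamiliar subject look familiar.

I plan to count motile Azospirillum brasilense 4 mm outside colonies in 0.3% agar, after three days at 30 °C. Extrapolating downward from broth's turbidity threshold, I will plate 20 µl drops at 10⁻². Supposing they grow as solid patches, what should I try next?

My threshold comes from elsewhere too, and will impose its origins on the estimate. Broth is my ordinary mouse or training image. If agar hides more cells, I could blame carryover and discard a real population.

I can only suspect this in Azospirillum. With Bradyrhizobium diazoefficiens, though, clear agar holds about 10⁷ CFU/ml at 4 mm, 100 times the extrapolation, and 10⁸ between colonies. I will therefore resample at several distances, working inward, and plate total dilutions of 10⁻² to 10⁻⁶, with an uninoculated plate as my blank. Before blaming carryover, I will examine the clear agar around a fluorescently tagged strain, where real residents should be visible under the microscope.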